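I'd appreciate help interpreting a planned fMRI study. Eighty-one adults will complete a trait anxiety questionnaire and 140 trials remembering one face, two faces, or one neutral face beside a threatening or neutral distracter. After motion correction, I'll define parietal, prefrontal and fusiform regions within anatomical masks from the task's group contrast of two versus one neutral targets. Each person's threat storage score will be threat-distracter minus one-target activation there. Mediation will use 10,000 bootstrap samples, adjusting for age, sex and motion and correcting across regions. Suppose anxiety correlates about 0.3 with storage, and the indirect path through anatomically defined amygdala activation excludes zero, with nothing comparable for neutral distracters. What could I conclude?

Let's write down the two contrasts. We select voxels on two targets minus one, then score threat distracter minus one. Because they share a baseline, selection favours voxels where noise made the one-target estimate low, which can lift the mean storage score a little. But our result concerns differences between people. To manufacture a correlation of 0.3, selection would have to favour noise that tracks anxiety, and a group-average contrast never sees anxiety scores. With 81 people sharing the same regions and an anatomical amygdala, circularity is an unlikely explanation for either the correlation or the mediation.

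Next we ask whether amygdala and cortex simply rise together because some people move more or have larger vascular responses. That could strengthen the link between the regions, but to produce the whole path it must also track anxiety. We have adjusted for motion, and a general effect should appear with neutral distracters too. That makes it unlikely to dominate, though we should test the threat-minus-neutral difference directly before claiming specificity.

Finally, we ask how far the labels reach. Load-sensitive activation is an indirect index of storage and can include attention to the threatening face. Amygdala and cortex are also measured together, so the mediation cannot tell us which drives which. These points limit the mechanism we can claim, while leaving the association intact.

We could conclude that more anxious adults recruit working-memory-sensitive regions more when an irrelevant face is threatening, and that amygdala reactivity statistically accounts for part of that relationship. The effect is modest, at about 9% of the variance, with a rough 95% interval for the correlation of 0.1 to 0.5. It supports the proposed account of poorer threat filtering in anxiety, without establishing that the amygdala causes it or that it causes anxiety.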